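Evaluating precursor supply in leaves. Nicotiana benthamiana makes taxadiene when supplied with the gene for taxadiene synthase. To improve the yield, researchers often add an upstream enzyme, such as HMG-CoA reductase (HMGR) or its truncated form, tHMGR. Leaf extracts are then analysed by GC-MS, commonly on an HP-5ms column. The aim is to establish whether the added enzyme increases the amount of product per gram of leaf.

The essential control is the upstream enzyme expressed without the synthase. HMGR raises a native leaf compound, and tHMGR raises it far more. This compound elutes roughly 0.1 minute before taxadiene and shares m/z 272, 257, 122 and 107. Integrating those ions can suggest a severalfold gain where none exists. Replicates, internal standards and empty vectors offer no protection, since the treatment itself produces the extra signal.

A sound measurement has six steps.

1. Prepare empty-vector, synthase-only, booster-only and combined groups. If the synthase is stably integrated, use wild-type plants for the booster-only group.
2. Record full scans, for example m/z 30–300, before adopting selected ion monitoring.
3. Overlay 272 and 122 with the native compound's distinguishing ions, 218, 203, 175 and 147. Compare spectra across the peak, particularly its leading edge, with authentic taxadiene and the booster-only extract.
4. Where both compounds occur, modify the oven program or column until a blend of synthase-only and booster-only extracts resolves. Integrate taxadiene alone.
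5. If they cannot be separated, record the effect as undetermined. Subtraction of the booster-only area rests on the untested assumption that the synthase leaves the native compound unchanged.
6. Accept an increase only when the resolved peak grows, has taxadiene's complete spectrum and is absent without the synthase.

Cell biology provides a further check. The native synthase works in plastids and draws mainly on the methylerythritol phosphate (MEP) pathway, whereas HMGR serves the cytosolic mevalonate pathway. The MEP enzyme DXS and geranylgeranyl diphosphate synthase are better candidates, and together they can give roughly a tenfold gain.

The native compound's structure is unknown, and its abundance and separation may vary with conditions. tHMGR might still benefit a cytosolic synthase or another host, but a cytosolic design in this plant requires the same controls.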